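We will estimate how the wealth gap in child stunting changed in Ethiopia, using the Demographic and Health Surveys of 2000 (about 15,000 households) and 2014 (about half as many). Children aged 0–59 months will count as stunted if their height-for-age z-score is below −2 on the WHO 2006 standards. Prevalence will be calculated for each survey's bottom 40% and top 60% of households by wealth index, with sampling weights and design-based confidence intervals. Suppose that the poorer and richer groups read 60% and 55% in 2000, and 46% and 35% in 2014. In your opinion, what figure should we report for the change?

Let's start with what we measure: height for age, scored against the same standard in both years. Our gap is 60 − 55 = 5 percentage points in 2000 and 46 − 35 = 11 in 2014. The wealth index ranks households within each survey, so we are comparing relative positions.

Could cutting at 40% manufacture that widening? It hides differences within each group, and another cutoff would give another magnitude. But we use the same prespecified split both times, and if stunting had fallen equally at every rank, we would see essentially the same gap twice. To reverse the overall story, the gradient would need to change in opposite directions on a substantial scale within our groups. That is possible but unlikely, and our stated comparison would still hold.

Could sampling noise give the same signal? With several thousand children per survey and allowance for clustering, we might roughly expect a standard error of 2.5 to 3 points for the change. Six points is then about two standard errors, so the size of the widening will be imprecise. We should calculate the interval for the change itself, adding the two gaps' design-based variances.

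We should report that the gap widened by an estimated 6 percentage points, from 5 to 11, with that confidence interval. Alongside it, we can say that stunting fell in both groups, by 14 points among poorer children and 20 among richer children. The prevalence ratio agrees, rising from 1.09 to 1.31.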